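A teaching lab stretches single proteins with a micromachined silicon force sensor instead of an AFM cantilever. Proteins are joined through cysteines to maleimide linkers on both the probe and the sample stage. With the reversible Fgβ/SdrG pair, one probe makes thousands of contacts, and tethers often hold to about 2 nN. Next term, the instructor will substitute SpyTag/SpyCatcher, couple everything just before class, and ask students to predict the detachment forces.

**Which way should the maximum force move?**

It will probably fall. Although the handle becomes covalent, the maleimide-thiol anchors can break first.

**Why did those anchors hold before?**

Reversible release let them survive repeated stretching, which probably strengthened them by hydrolyzing their succinimide rings. A covalent tether is broken on its first pull, with its rings still closed.

**How could the class test this inferred explanation?**

Pre-hydrolyze both probe and stage adducts in mildly alkaline buffer, confirm that the protein still unfolds normally, and compare with untreated anchors at equal loading rates. Higher forces would support it.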